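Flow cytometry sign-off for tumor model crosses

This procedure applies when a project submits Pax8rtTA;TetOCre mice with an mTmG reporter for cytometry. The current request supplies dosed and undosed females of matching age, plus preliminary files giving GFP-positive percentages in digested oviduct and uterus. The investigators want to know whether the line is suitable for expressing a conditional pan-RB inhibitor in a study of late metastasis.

GFP marks a permanent recombination event, so even a few positive cells matter wherever the future mutation would make them multiply.

1. Extend the panel to organs the mutation could damage. For RB family inhibition this includes thymus, where overgrowth can fatally impair breathing before metastases develop.
2. Harvest thymus from both groups, treating the undosed samples as indispensable. This driver is active in thymic epithelium without doxycycline, which clean reproductive tract plots will never reveal.
3. Digest the tissue enzymatically. Simply mashing it releases mostly thymocytes and leaves much of the epithelium behind.
4. Gate live, single, CD45-negative, EpCAM-positive cells, and divide GFP-positive events in that gate by its total. Using all thymic cells as the denominator makes substantial leak look negligible.
5. Report each organ separately. The literature on this leak is thin, so each colony needs its own measurement.
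6. If the thymic gate contains GFP-positive cells, require a dosed and undosed pilot with the inhibitor allele, because fluorescence cannot predict disease. Record breathing, thymus weight and histology against Cre-negative littermates. Should overgrowth appear, recommend another validated driver or grafts of organoids recombined in culture.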